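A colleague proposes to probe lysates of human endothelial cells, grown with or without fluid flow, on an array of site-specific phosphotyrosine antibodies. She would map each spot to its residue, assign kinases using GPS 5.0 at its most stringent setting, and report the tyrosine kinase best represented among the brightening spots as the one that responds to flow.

The assignment step needs changing. Whether sites come from antibodies or spectra, GPS 5.0 gives human tyrosine kinases more similar substrate sets at a 4% false-positive rate than at 15%. Her winner could therefore owe its place to spots that fit several kinases. She should calculate the enrichment at both rates and read them together, since the looser sets are more distinct but contain more false positives. Wherever the same brightening spots support several kinases, her report should put all of them forward as possible mediators of the flow response.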